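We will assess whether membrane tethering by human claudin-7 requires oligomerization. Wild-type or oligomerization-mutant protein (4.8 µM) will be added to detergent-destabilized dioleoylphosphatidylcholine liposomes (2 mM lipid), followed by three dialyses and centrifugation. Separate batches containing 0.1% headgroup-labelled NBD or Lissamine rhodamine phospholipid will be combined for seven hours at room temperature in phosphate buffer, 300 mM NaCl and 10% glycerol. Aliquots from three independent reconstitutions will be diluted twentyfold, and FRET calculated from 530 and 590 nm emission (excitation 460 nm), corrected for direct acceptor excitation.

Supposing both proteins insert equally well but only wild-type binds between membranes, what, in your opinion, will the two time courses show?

Following the protein first, your ratio is about one claudin per 400 lipids, or roughly 200 per 100 nm vesicle. Even if half face inward and some are lost, plenty remain for adhesion. Wild-type vesicles can already bind their own colour during dialysis, and large clusters could be lost or compacted at centrifugation. That would reduce and slow the signal, but abolishing it would require nearly all adhesive vesicles to be lost or irreversibly occupied. Small clusters still have free surfaces, and seven hours allows many encounters. Comparing dye recovery between batches would reveal a serious loss.

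The dyes could also meet without tethering. However, two-chain phospholipids labelled on the headgroup exchange very slowly, and phosphatidylcholine vesicles rarely fuse spontaneously. Residual detergent could speed both processes, but it would have to remain at membrane-perturbing levels after three dialyses, and should affect both preparations similarly. Chance encounters contribute very little at about 0.1 mM lipid after dilution, where vesicles are on average roughly a micrometre apart. Protein-free liposomes taken through the same steps would define this background.

At the measurement, dilution should release loose associations while largely preserving contacts held by many claudins. Only outer-leaflet dyes near those contacts can transfer energy, because the Förster distance is about 5 to 6 nm, comparable to the likely gap between membranes. With 0.1% label, most NBD will remain unquenched. This limits the amplitude to well below that of full lipid mixing, but an emission ratio corrected for direct excitation can register small changes.

I expect both curves to start at a similar low baseline. Wild-type should show a modest, progressive rise in 590 nm relative to 530 nm emission over the hours, tending towards a plateau, while the mutant stays nearly flat, close to protein-free liposomes. That separation would support a requirement for oligomerization in tethering.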